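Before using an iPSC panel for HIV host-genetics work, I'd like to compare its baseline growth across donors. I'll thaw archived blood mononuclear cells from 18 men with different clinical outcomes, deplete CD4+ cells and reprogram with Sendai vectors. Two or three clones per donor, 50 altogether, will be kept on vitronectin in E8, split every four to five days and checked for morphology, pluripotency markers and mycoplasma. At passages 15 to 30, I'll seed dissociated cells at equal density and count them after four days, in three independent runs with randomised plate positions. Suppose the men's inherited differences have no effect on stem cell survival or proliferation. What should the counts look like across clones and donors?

I first ask what a day-four count measures. It is the number of cells surviving dissociation and attachment, multiplied by several rounds of division. If inherited differences do nothing, I might expect all 50 clones to scatter tightly around one mean, but that assumes they have acquired no differences of their own.

That assumption worries me. Each line has passed through a single-cell bottleneck and then roughly two to five months of culture, which selects for survival and growth. Human pluripotent cells recurrently gain 20q11.21, chromosome 12 or 12p, 17q and 1q, or acquire TP53 mutations. The 20q gain raises BCL-XL and protects against death after dissociation, which is exactly what this assay rewards. Such cells can look normal, express pluripotency markers and be free of mycoplasma, so the planned checks would pass them. Sendai avoids integration but does not prevent this selection.

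Is it large enough to matter? As a rough estimate, a tenth to a third of lines might carry such changes at these passages, so I would expect several among 50. Shortening doubling time from 24 to 20 hours gives about 1.7 times as many cells in four days, before any survival advantage. Repeated runs would reproduce that difference, and with only two or three clones per man, one variant could noticeably lift his average.

So I expect a main cluster of clones plus a minority that reproducibly give higher counts, perhaps 1.5-fold to severalfold, often unlike their sister clones and sometimes pulling further ahead with passage. Some donors could look like fast growers with no inherited basis. I would run SNP arrays near the assay passage against each donor's blood DNA, add a targeted 20q11.21 assay and ideally TP53 sequencing, and replace abnormal clones from early stocks. Only then would I test donor effects against the variation between sister clones.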